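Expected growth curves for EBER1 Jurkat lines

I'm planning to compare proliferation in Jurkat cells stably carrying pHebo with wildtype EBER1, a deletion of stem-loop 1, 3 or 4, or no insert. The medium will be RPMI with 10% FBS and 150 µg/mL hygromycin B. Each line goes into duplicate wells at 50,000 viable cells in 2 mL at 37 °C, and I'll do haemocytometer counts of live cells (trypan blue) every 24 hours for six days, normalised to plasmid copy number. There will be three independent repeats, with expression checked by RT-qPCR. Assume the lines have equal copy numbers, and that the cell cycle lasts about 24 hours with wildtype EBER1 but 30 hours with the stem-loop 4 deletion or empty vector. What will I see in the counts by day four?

Let's follow a cell into the well. It leaves an established culture and lands in fresh medium at 25,000 cells per mL. That is sparse for Jurkat, so it may pause briefly while it conditions its surroundings. With 10% serum and a healthy starting culture, we expect it to resume cycling, and a shared lag would lower all the counts without changing their order. At the other end, even our fastest line reaches only about 400,000 per mL by day four, so it is not yet crowded.

The cell also meets hygromycin continuously, and if it loses resistance it dies. Since we count the net result of division and death, could that distort the comparison? Our growth rates are about 0.69 and 0.55 per day, so erasing the gap would require the wildtype line to lose an extra 13% or so of its cells every day. These lines are already selected and share a backbone and copy number, so we have little reason to expect such unequal losses. EBER1 might affect survival somewhat, but recording the blue cells alongside the live ones would help reveal a large effect.

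Now we can put numbers on the board. In 96 hours, a 24-hour cycle gives four doublings, or 16-fold growth. A 30-hour cycle gives 3.2 doublings, or about 9.2-fold growth. Equal copy numbers mean that normalisation leaves the ratio unchanged.

By day four we should therefore see about 800,000 cells per well with wildtype EBER1, against about 460,000 with the stem-loop 4 deletion or empty vector, whose curves should overlap. That is 400,000 versus 230,000 per mL, a roughly 1.7-fold difference, with absolute counts a little lower if there is lag or background death. The assumptions don't predict the stem-loop 1 and 3 deletions. By day six, crowding may begin to narrow the gap.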